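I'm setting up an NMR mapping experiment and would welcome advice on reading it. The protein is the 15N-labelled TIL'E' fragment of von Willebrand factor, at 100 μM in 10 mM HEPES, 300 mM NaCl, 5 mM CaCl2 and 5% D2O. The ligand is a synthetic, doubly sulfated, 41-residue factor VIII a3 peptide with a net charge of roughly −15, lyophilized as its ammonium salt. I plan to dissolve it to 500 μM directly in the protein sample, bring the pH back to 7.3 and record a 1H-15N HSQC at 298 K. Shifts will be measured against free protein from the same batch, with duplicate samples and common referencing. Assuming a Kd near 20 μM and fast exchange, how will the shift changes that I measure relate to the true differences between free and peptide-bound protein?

Your shift changes should be about 95% of the true free-to-bound differences. With 100 µM protein, 500 µM peptide and a Kd of 20 µM, about 95 µM protein is bound, and in fast exchange each peak moves by that fraction of its full displacement.

Could the salt arriving with such a charged peptide move peaks by itself? At roughly 15 counterions per molecule, you add about 7.5 mM ammonium to 300 mM NaCl, an increase of only 2 to 3%. The peptide's own charges are also well screened at that salt concentration. It would generally take tens of millimolar or more to cause appreciable amide shifts against this background, so the effect should be negligible beside those at a binding interface. You are also restoring the pH, and adding solid peptide avoids dilution.

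The straightforward reading holds. You can map the shifts directly as effects of binding, including any accompanying conformational change, and multiply by about 1.05 if you want the fully bound values.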